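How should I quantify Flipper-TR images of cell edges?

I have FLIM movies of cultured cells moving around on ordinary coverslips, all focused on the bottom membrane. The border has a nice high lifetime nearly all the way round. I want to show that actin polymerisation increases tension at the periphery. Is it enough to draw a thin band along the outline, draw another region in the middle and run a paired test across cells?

No, that test could come out significant with actin completely frozen. Your middle region contains membrane attached to glass, which runs about 0.25 ns lower than unattached membrane. Your band also collects light from unattached membrane curling upward. That is the best explanation for a border running all the way round, and it fades within 1–2 µm.

The evidence you need lies inside that border. Split the outline into protruding, quiet and retracting parts with cutoffs of ±0.2 µm/min, and graph lifetime against inward distance for 10 µm or more. Look for an extended, nearly straight decline behind protrusions, keeping the outer 2 µm out of the fit.

Better still, freeze actin dynamics using 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Match shapes, with micropatterns if you can, and take untreated minus arrested lifetime at each distance. The shared border should cancel and leave the actin-dependent gradient. As a further check, inhibiting Arp2/3 with 85 µM CK-666 should lower lifetime and weaken the slope. Expect shallower gradients if your line migrates slowly.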